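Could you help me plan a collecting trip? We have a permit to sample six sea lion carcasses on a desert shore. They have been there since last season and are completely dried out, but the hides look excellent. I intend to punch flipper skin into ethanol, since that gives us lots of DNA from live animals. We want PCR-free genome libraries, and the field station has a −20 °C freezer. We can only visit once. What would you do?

I would make frozen muscle your main sample. Your libraries depend on fragment length, and a handsome hide can contain badly broken DNA, probably from months of sun and weather. Muscle is sheltered, and drying slows its decay. Skin may well win on yield and purity, but neither tells you how intact the DNA is.

1. Score each carcass from 1, just dead, to 5, mummified. Yours sound like stage 5. If any is still wet and far gone inside, treat it as stage 4 and plan for degraded DNA from every tissue.
2. Cut through the hide and remove deep back muscle with a clean blade. Take enough for several extractions, since some may yield almost nothing.
3. Bag it without ethanol and get it into the −20 °C freezer promptly. Muscle kept in room-temperature ethanol can lose its advantage.
4. Take your flipper punches as a reserve and put those in 96% ethanol.
5. Digest muscle for about 1.5 hours and skin overnight. Extract several muscle portions per animal. Processing more should make up the shortfall, although that is unproven.
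6. Measure fragment size by automated electrophoresis or on an agarose gel. Compare integrity, quantity and purity with the provider's limits one at a time. Do not discard extracts below about 20 ng/µL for poor absorbance ratios, which are unreliable there.
7. Order a shallow sequencing run to learn how much of the DNA is sea lion, because microbes can supply long fragments too.

I am extrapolating from a little evidence in dolphins, and not every lab sees the same pattern. Compare both tissues from two of your animals before extracting the rest. Better integrity does not guarantee a successful library, so ask the provider about a degraded-input option as well.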